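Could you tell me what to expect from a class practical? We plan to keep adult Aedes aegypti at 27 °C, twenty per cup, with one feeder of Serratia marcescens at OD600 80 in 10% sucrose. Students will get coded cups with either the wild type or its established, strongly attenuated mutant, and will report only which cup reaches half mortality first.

Your feeder has to meet all the animals' needs, and a supply rich in energy can still leave another need unmet, making a treatment look harsher. Fibroblasts given labelled galactose with little glucose, for instance, reportedly make less labelled lipid, probably because they are underfed.

Your mosquitoes may well die sooner for lack of clean water. Limited evidence suggests that providing it adds about three days to median survival with the wild type and twelve with an attenuated mutant. That would mislead anyone measuring lifespans or the size of the gap.

Your students report only the order, however, which is the same with or without water. Keep the single feeder, and expect the wild-type cups to reach half mortality first.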